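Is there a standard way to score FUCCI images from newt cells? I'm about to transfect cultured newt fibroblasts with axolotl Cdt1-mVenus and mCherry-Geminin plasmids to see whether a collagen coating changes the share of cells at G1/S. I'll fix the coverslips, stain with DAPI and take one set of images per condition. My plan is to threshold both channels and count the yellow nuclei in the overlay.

What stands out is that you are assigning a phase from a single image of the axolotl probe pair. In cultured axolotl cells, that pair overlaps at G1/S and then again from G2/M through mitosis. That is a reason to check your newt cells, especially as findings vary from lab to lab.

Find early mitoses by their condensed chromatin and note their color. Then compare total nuclear DAPI in yellow and green cells. If the mitoses are just red and yellow nuclei have close to G1 DNA, count as you planned. If the answer is ambiguous, describe yellow cells as "G1/S or G2/M."

If the mitoses are yellow, or some yellow nuclei hold twice the DNA of green ones, the first thing to try is EdU given throughout a period covering G2 plus M. Extend the pulse if mitoses remain unlabeled, and if many green cells are labeled, try shortening it while still covering that period. Record yellow cells with EdU as probable G2/M, and compare your coatings on the fraction of cells that are yellow without EdU.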